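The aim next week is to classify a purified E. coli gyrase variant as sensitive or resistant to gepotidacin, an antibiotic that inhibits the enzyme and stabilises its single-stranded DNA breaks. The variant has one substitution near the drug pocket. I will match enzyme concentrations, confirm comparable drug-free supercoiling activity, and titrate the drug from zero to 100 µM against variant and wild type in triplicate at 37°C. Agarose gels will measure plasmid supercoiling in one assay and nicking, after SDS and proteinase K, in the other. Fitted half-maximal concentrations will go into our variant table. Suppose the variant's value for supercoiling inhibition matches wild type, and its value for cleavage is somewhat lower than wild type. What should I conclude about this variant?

The gels record the fraction of plasmid that is supercoiled or nicked at each drug concentration. Fitting reduces each curve to a midpoint, and a lower midpoint for cleavage would ordinarily be read as greater sensitivity. However, each midpoint is defined against that enzyme's own maximum, so it says nothing about how much DNA is broken.

Unequal amounts of active enzyme could shift the curves, but matched concentrations and comparable drug-free activity make a large effect unlikely. Nicked plasmid in the substrate, or a contaminating nuclease, would show in the zero-drug lanes and can be subtracted. Ordinary scatter could explain a modest shift, since triplicates rarely resolve differences much below twofold, but that would only remove the suggestion of hypersensitivity.

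The height of the cleavage curve matters more. Gepotidacin kills largely by holding gyrase on broken DNA, and a substitution near the pocket could preserve binding while making that broken state less favourable. For illustration, wild type might plateau at 40% nicking with a midpoint of 1 µM, and the variant at 8% with a midpoint of 0.5 µM. At 1 µM, they would nick 20% and about 5% of the plasmid respectively. The variant would look twice as sensitive in the table while suffering a quarter of the damage. Matching supercoiling inhibition would not exclude this, because a bound drug can stall turnover without trapping many breaks.

The two values therefore show that catalytic inhibition is retained, but they cannot classify the variant. That limitation is certain, although whether this variant actually cleaves less is unknown. Quantify drug-induced nicking as a percentage of total DNA, without scaling each curve to its own maximum, and enter the plateau beside the midpoint. A comparable or higher plateau would support calling the enzyme sensitive. A markedly lower one, with less nicking across the titration, would indicate resistance to cleavage stabilisation despite the lower midpoint. Either label would apply to the purified enzyme, since cells also contain the drug's second target, topoisomerase IV.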